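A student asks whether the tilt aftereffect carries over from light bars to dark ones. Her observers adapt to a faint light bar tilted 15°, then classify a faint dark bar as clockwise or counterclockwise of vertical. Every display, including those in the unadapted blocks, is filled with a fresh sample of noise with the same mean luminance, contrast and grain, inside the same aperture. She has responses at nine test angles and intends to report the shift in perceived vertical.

**When can a test display conceal transfer?**

It can when its background differs from the adaptor's, as when a contour induced by lines is followed by a bar on plain gray. Such a change weakens aftereffects even at equal mean luminance.

**Does that concern apply to her displays?**

It does not. Both bars appear in noise with the same statistics, and fresh samples count as matching surroundings.

**How should she proceed?**

She should continue as intended, fitting psychometric curves and subtracting each observer's unadapted 50% point from the adapted one. That difference estimates transfer across polarity.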